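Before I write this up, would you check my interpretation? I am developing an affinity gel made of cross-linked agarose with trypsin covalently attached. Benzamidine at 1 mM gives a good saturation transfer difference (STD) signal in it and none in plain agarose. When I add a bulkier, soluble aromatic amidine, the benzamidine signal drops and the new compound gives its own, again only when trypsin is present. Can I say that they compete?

Most people would run a competition titration, and that is right here. Falling STD becomes ambiguous when the observed molecule forms fibres that an additive can join, altering the solid fraction and exchange. Your signals depend on attached trypsin, whose number of pockets is fixed.

Hold benzamidine, enzyme loading and pH constant while increasing the second amidine. At each concentration, vary the saturation time, fit STD(t) = STDmax[1 − exp(−kt)], and calculate STDmax × k. If benzamidine's initial slope falls steadily beyond replicate scatter, report competition.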